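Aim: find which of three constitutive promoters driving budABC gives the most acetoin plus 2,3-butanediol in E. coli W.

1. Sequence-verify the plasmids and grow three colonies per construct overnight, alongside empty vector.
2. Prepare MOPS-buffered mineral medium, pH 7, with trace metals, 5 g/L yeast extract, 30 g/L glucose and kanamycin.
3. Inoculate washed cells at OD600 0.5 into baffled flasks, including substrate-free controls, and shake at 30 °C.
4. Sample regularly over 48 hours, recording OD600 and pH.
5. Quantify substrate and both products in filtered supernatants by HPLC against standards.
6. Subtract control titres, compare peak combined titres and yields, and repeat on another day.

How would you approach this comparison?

Carbon passes from glucose to pyruvate, then through acetolactate to acetoin and finally to 2,3-butanediol. That last step is reversible and depends on NADH, so aeration in baffled flasks will shift the balance, and butanediol may return to acetoin once glucose runs out. This could mislead us if we scored either alone. We are adding them, however, and their molar masses differ by only about 2%, so interconversion barely moves the total.

Further upstream, carbon can leave as biomass, carbon dioxide or acids, and 30 g/L glucose could generate enough acid to overwhelm MOPS. But diverting pyruvate away from acid without burdening growth is part of what makes a promoter good here, and the pH, OD600 and residual glucose readings will expose a stalled culture. Acetolactate can also oxidise to diacetyl, although co-expressed BudA should keep that slow chemical route minor.

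Could product come from somewhere else? Washing removes overnight carryover, the substrate-free flasks estimate what yeast extract contributes, and empty vector covers host background. The subtraction is imperfect because cells behave differently without glucose, but with six times as much glucose as yeast extract, the remaining error is unlikely to reorder the promoters.

Once made, both products are very water soluble, so little should stay with the cells or on the filter. Evaporation should be modest for acetoin and negligible for butanediol at 30 °C. Regular sampling and comparison of peaks also protect a fast producer from being penalised for later losses. Butanediol stereoisomers may separate on the column, but accounting for them is part of ordinary calibration against standards.

I am fairly confident that none of these risks is large enough to distort the ranking under the conditions tested. We should go ahead as planned.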